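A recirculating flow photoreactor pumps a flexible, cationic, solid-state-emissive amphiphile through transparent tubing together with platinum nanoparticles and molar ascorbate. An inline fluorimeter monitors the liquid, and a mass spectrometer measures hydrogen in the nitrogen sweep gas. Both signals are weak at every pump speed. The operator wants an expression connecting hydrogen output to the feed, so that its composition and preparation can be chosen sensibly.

Free molecules lose excitation through motion, so approximately, rate = absorbed photon flux × aggregated fraction × hydrogen yield per photon absorbed by aggregates. Ascorbate can drive that fraction towards zero by displacing counterions, despite the high ionic strength. Charge-diffuse iodide restores it without stopping platinum catalysis. Therefore, titrate sodium iodide into the feed until fluorescence yield plateaus, trying about 25 mM, and confirm particles microscopically. The last factor probably depends on surface area, so mix rapidly and avoid annealing, which can reduce output roughly tenfold. These numbers reflect one dye family, so verify them against salt-free and annealed feeds.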